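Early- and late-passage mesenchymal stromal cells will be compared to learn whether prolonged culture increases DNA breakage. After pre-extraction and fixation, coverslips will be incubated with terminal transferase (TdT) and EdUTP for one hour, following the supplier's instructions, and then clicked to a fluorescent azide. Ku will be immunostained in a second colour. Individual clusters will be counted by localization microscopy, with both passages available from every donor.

Labelling will follow the supplier's protocol. Single-break counts can suffer when TdT must incorporate a bulky dye-dUTP, which natural dNTPs probably outcompete, leaving dark tails. That is the reason for using excess dye nucleotide and a 12-hour reaction. Here the enzyme adds EdUTP, a small analogue, and the fluorophore is attached afterwards, so that reason does not apply.

Both passages from each donor will be stained together and analysed with identical clustering settings. We will subtract the mean no-TdT count, average the nuclei within each sample, and report the mean late-minus-early difference across donors with its confidence interval.

Since TdT also extends other free 3′ ends, a control treated with a break inducer must show greater Ku overlap than untreated cells. Overlap will be expressed as the observed number divided by the mean after 20 random rearrangements of one channel inside each nucleus.

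The outcome will be stated as detected sites per nucleus, because the assay does not establish an absolute number of breaks.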